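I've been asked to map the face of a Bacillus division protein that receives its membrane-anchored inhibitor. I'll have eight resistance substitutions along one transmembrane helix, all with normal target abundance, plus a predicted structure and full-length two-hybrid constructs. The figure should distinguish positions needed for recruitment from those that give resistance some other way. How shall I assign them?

Unstable protein would be the obvious objection, but normal abundance rules out simple loss of the target.

What bothers me is that a map treats "no change" as information. That only works if the measurement responds when the relevant association is lost. A reporter built from complete proteins may not respond, for reasons that remain unknown. Extra contacts or overproduction are possibilities, nothing more.

If I used the constructs as they stand, my errors would run towards too small a binding face. With this inhibitor, helix substitutions can remove septal recruitment and leave full-length two-hybrid colour looking normal. I might file the most important positions under hyperactivation, and a predicted structure couldn't settle the matter.

I'll therefore introduce all eight separately at the native locus and image tagged inhibitor against a separate ring marker. For each, I'll record the proportion of rings occupied, after checking that the fusion is intact and at comparable levels. Then I'll run the two-hybrid with just the inhibitor's transmembrane segment, since that localizes alone, beside the full-length version. Positions that lose both localization and segment binding go on the map as needed for recruitment, whatever their full-length colour.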